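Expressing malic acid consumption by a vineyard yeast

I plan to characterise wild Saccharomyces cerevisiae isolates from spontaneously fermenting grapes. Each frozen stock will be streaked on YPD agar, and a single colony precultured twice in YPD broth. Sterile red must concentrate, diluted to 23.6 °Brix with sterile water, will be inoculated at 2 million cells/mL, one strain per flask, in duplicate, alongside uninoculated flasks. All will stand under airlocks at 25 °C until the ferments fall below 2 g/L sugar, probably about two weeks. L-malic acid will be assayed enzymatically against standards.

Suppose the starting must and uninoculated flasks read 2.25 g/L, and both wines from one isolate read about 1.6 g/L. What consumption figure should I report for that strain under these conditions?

The figure depends on whether the drop from 2.25 to about 1.6 g/L can be assigned to the yeast, so I would first consider other ways of losing malate. Lactic acid bacteria are the obvious candidate with isolates from spontaneous ferments. However, they would have to accompany a single yeast colony through two precultures and then grow in both flasks of sterile must. That is unlikely, and an established malolactic fermentation would usually go on to remove nearly all the malate.

The uninoculated flasks show that malate is stable in the must, although they cannot mimic the change to an alcoholic matrix. Ethanol encourages precipitation, but mainly of potassium bitartrate, and malate salts should stay dissolved at this concentration. Volume changes under an airlock should be a few percent at most, and a properly diluted, blanked enzymatic assay works in both must and wine. None of these is likely to explain much of a loss approaching 30%.

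Saccharomyces also makes some malate while degrading it, so your measurement gives the balance of the two. That affects the wording but not the calculation, and a net loss of this size is plausible for the species.

I would report a net L-malic acid consumption of about 0.65 g/L, or about 29% of the initial concentration, calculated as (2.25 − 1.6)/2.25. Give it as the mean of the duplicate ferments, and state the conditions alongside it: red must reconstituted to 23.6 °Brix with 2.25 g/L initial L-malic acid, fermented at 25 °C to below 2 g/L sugar.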